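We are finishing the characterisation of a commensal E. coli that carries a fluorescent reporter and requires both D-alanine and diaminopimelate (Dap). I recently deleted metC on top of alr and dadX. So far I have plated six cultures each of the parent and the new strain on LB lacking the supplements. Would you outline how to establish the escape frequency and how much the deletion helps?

The most important addition is a medium that keeps weak-walled cells alive. LB may reveal only about a tenth of D-alanine escapees, and a convincing metC benefit on LB can fade when fragile cells survive. More LB replicates will not expose this.

1. Make protective agar as well as LB. Autoclave brain-heart infusion at 75 g/L with agar at 20 g/L. In another bottle, autoclave sucrose at 200 g/L with 10 mM magnesium sulfate. Combine them one to one.

2. Pour four versions of each medium: fully supplemented, without D-alanine, without Dap, and without either. Where included, use D-alanine at 200 µg/mL and Dap at 50 µg/mL. You need the single omissions because deleting metC can increase slow Dap escape, and commensals can escape far more readily than K-12.

3. Wash independent cultures of both strains and spread each across both media, diluting for viable counts on the fully supplemented plates.

4. Keep the plates at 37°C and recount until the totals level off.

5. Restreak candidates on the same selective formulation. Checking them all on LB could discard the very cells you were missing.

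6. Divide confirmed escapees by viable cells plated, separately for each medium. For blank plates, give 3/N as the 95% upper bound, where N is cells plated. Choose N large enough to bring this below your target.

7. Present frequencies and parent-to-mutant ratios with confidence intervals for both media. Rest your containment claim on whichever medium gives more escape.

The size of the gap is known for few strains, and nutrients may contribute to it, so rely on your own paired counts. Also, keep the deletion under consideration even if its advantage disappears. Methionine in rich media represses metC, so it may matter more in your intended setting, where you should test persistence directly.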